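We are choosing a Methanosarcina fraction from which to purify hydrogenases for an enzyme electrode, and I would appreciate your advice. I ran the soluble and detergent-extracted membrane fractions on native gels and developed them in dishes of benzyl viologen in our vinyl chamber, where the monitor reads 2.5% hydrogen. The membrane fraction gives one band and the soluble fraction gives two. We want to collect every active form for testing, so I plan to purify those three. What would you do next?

Hold off on choosing targets, because your best candidate may not have stained. At 2.5% H2, the buffer holds just 20 µM hydrogen, and some forms need much more to show activity. Whether yours do requires a direct check.

Rerun both fractions on duplicate gels. Enclose one in a gas-tight container of oxygen-free buffer with 1 mM benzyl viologen, purge with pure hydrogen through a safe vent, and maintain that atmosphere until no further bands develop. Select targets from that gel. The duplicate, developed identically in chamber air-free gas, serves only to show which forms need more hydrogen.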